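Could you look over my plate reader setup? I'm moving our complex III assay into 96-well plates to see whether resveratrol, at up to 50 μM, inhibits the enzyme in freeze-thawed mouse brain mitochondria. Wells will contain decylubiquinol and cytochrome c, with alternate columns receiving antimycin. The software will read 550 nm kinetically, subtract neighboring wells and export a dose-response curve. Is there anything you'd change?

Exporting only the subtracted curve is standard, but it makes a rising blank look just like an inhibited enzyme. Resveratrol at 50 μM lowers that difference, apparently by speeding up the antimycin wells without slowing the others. Export both sets of slopes, and graph them alongside their difference at every dose in the same absolute units, comparing with each preparation's vehicle. Slower total rates with unchanged antimycin wells support inhibition. If the antimycin wells speed up as the difference narrows, report both movements and get independent evidence before calling it inhibition.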